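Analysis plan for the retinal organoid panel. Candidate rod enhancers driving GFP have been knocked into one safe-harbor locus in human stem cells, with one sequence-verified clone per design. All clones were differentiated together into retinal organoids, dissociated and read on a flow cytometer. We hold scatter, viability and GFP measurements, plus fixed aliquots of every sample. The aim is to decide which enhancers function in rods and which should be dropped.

No enhancer will be called inactive from GFP alone, because a clone that lacks rods also reads dark. Correct targeting and fluorescent sister clones cannot exclude this. We will stain each fixed aliquot for GFP and the endogenous rod protein NRL, alongside a positive clone, and score GFP within the NRL gate. Double-positive cells will establish activity. A normal NRL population without GFP will count as no detectable activity at this age. Clones missing both signals will be reported separately as inconclusive, since their rods may be absent or altered.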